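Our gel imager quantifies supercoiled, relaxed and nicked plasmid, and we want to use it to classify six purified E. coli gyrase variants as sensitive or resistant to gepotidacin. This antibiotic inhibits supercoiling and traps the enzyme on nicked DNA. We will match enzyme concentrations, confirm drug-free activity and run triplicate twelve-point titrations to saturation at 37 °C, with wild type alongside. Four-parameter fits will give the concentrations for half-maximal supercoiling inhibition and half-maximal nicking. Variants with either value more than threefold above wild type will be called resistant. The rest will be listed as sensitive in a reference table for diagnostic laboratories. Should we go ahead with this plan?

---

Matching enzyme concentrations does not guarantee matching amounts of active gyrase, so a poorly folded preparation could shift a curve. However, our drug-free activity checks should expose a large deficit, and triplicate twelve-point titrations should resolve a threefold shift. Background nicking is similarly manageable, since the zero-drug lanes show how much comes from damaged plasmid or contaminating nuclease.

The fitted midpoints need more thought, because each is measured relative to that variant's own plateau. Suppose wild type nicks 40 percent of the plasmid at saturation and a variant nicks 8 percent, both reaching halfway at the same concentration. We would call them equally sensitive, although the variant carries a fifth as many trapped breaks. Those complexes obstruct replication forks and help kill the cell, so the difference could matter considerably. The supercoiling midpoint would not necessarily catch it, since a drug can still bind and slow the enzyme while stabilising cleavage poorly. Likewise, inhibition that levels off at 90 percent can have a normal midpoint while leaving activity that no dose removes.

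Then we have to get from enzyme to bacterium. Gepotidacin attacks both gyrase and topoisomerase IV in E. coli with similar effectiveness. If gyrase escapes, the second target can still stop growth, so even a strongly shifted variant may barely change the minimum inhibitory concentration until topoisomerase IV also changes. A diagnostic laboratory could therefore read our resistant label as a reason to withhold a working drug.

We should run the titrations but change the classification. I am confident that midpoints alone are insufficient, though I cannot say whether these six variants will expose the gap. We should compare maximal nicking and residual supercoiling with wild type, using values the fits already provide, and withhold the sensitive label wherever a plateau is clearly altered. We should also present the table as biochemical responses of gyrase, reserving diagnostic calls for susceptibility measurements on existing isolates carrying these variants, with their topoisomerase IV status known.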